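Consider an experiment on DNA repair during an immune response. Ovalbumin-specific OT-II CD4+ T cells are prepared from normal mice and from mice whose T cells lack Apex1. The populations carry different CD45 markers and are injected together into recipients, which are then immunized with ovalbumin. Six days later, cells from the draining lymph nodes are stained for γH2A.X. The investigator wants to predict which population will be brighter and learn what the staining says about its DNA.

The wild-type population should be brighter. It is tempting to reason that poorer repair must produce more γH2A.X, but normal activation already makes nearly all T cells positive, at several times the naive intensity. The mark reflects signaling at breaks and stressed replication forks. An abasic site is not a break until it is cut, and Apex1 does the cutting. Its loss plausibly removes a source of signal while also leaving fewer vigorously cycling survivors. Fork collapse should not be assumed to outweigh these effects.

A complete analysis has seven steps.

1. Ask whether the enzyme makes or resolves breaks, and whether mutants will keep dividing. Here, predict reduced staining and proliferation, with increased lesions and death.
2. Define the normal range using naive and activated wild-type cells.
3. Transfer the marked populations in equal numbers with a division dye. Between days five and nine, calculate knockout intensity divided by wild-type intensity for each recipient. Expect a ratio under one.
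4. Compare cells of the same generation and DNA content. If the difference closes, reduced cycling probably accounts for it. Otherwise, weaker repair signaling gains support.
5. On day four or five, sort by genotype and generation and assay abasic sites with an aldehyde-reactive probe. Knockout cells past their second division should show the greatest excess.
6. Measure cleaved caspase-3 and annexin V near day five. Weak γH2A.X with plentiful lesions and apoptosis signifies repair failure.
7. Restore the gene. Full-length or redox-dead Apex1 should rescue proliferation and remove lesions, whereas endonuclease-dead protein should not.

This expectation rests on limited lymph node data, and the roles of lost incision, slower cycling and selective death remain unresolved. Laboratories have reported mixed results, so confirm the direction with your own paired controls. It should not be assumed for other cell types, drug-induced damage or later repair defects, where lingering breaks can increase staining.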